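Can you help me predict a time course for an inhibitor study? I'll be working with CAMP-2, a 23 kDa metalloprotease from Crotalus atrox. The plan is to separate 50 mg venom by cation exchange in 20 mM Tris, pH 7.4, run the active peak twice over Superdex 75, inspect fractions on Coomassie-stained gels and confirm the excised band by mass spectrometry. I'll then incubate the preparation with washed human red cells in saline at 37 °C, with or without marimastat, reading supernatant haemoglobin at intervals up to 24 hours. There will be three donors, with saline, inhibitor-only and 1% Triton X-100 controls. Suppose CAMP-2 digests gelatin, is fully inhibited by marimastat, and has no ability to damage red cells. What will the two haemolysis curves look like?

The 23 kDa size stands out because C. atrox phospholipase A2 forms a dimer of roughly 28 kDa, which Superdex 75 would separate poorly, and sequencing one excised band would miss it. To affect your curves, though, it would have to survive cation exchange and then lyse the cells. The main phospholipase in this venom is acidic and should largely flow through at pH 7.4, and substantial carryover would appear near 14 kDa on your gels. It also needs calcium and attacks intact red cells poorly without added phospholipid or albumin. Traces are therefore very unlikely to lyse washed cells in plain saline.

Expect two low, nearly flat, overlapping curves that track the saline and inhibitor-only controls. All may creep upward by 24 hours, to roughly a few percent of the Triton value, as the cells age without glucose, with some variation between donors. Marimastat will make no difference because there is no protease-driven lysis to prevent. Your gelatin assay is where its inhibition will show.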